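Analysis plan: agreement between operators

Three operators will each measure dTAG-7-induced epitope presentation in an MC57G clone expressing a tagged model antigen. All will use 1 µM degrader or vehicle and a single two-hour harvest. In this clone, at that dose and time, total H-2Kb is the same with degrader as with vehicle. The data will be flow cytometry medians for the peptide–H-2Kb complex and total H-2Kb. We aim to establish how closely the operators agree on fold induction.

The epitope signal will be normalized to total H-2Kb as usual. That ratio understates induction when antigen degradation also raises the presenting allotype, as it does in BMC-2 macrophages. Here the total is known to be unchanged in the same clone at the only dose and time used, so it is a valid reference. Each operator will subtract the staining of antigen-free cells from the complex signal, divide by total H-2Kb, and express the treated ratio relative to vehicle. We will report agreement as the coefficient of variation of those three fold inductions.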